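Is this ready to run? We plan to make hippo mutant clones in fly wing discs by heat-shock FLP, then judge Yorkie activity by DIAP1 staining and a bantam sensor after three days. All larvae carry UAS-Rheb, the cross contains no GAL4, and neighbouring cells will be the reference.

Best answer: Downstream products can mislead when a broad perturbation alters their supply independently. Prolonged proteasome inhibition, for instance, can lower a protein expected to accumulate, because its messenger RNA unexpectedly falls.

Rheb caught my eye because activating TOR lowers DIAP1 and bantam together without detectable Yorkie inhibition, making transcriptional reporters and enhancer occupancy necessary. Inhibiting TOR instead gives nuclear Yorkie with reduced output.

But those errors require a TOR perturbation, and without GAL4 your Rheb transgene is not driven. Your clones differ from their neighbours by losing hippo, so go ahead. Image both at identical settings, and read more DIAP1 with a dimmer sensor as greater Yorkie activity.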